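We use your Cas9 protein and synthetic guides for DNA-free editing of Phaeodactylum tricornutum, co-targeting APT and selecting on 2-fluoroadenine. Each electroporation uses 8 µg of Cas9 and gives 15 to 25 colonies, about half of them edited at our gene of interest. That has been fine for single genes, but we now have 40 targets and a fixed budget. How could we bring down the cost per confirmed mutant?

Your best saving is probably to use less Cas9 per target. You get roughly 7 to 12 edited colonies per electroporation and need only two or three independent knockouts, so there is some room to scale down.

1. If your 10 µM 2-FA plates lack adenine, add 5 µg/mL. It costs almost nothing and helps more knockouts form colonies without spoiling selection. The size of the gain is uncertain, so first split one electroporation between plates with and without it, and count confirmed mutants.
2. Compare 8, 4 and 2 µg of Cas9 in duplicate on a proven target, scaling the guides to match. Choose the lowest dose giving about ten colonies, and check that co-editing holds. If yield falls sharply, reduce the volume too, where your cuvette allows, to preserve RNP concentration.
3. Try a 1:3 ratio of APT to target RNP, assembled separately. This should favour co-editing, at some cost in colony number.
4. Buy Cas9 and the APT guide in bulk and freeze single-use aliquots. Order target guides at the smallest scale, as two-part crRNAs with shared tracrRNA if cheaper.
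5. Screen six colonies first by crude lysate PCR, then sequence barcoded, pooled amplicons. Subclone only the best, and confirm both alleles.
6. Get more colonies from each pulse by using exponential cells, comparing two and four days of recovery, and plating everything.

Price each step first, since 40 targets need only 320 µg of Cas9 before repeats, and guides or sequencing may cost more. If so, prioritise steps 4 and 5. Run the targets in batches of eight, reserving the full dose and a second guide for failures.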